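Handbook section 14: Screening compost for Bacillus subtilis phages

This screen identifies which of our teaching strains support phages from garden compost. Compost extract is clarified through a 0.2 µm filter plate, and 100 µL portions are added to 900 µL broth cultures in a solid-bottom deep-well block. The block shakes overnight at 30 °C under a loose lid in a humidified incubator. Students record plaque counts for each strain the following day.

Keep the loose lid. Adhesive film becomes necessary when cultures grow in membrane-bottom wells resting on a sample. Those small wells can evaporate or drain without being refilled from below, which reduces phage recovery. Our block has a solid floor, and millilitre cultures lose little water overnight in humid air.

1. Seed each strain in broth containing 1 mM CaCl2, because many phages need calcium to infect.
2. Add the clarified extract. Pipetting delivers the phages directly, so nothing has to cross a membrane during growth.
3. Include a host-only well to reveal contamination or resident phages, and a known-phage well to confirm that amplification works.
4. Fit the lid and shake overnight at a speed that avoids splashing, since droplets carry phages between wells.
5. Transfer portions to a fresh filter plate with its underdrain intact, and spin into a collection plate at 2,000 × g for 10 minutes to remove cells.
6. Spot serial dilutions on matching lawns. Separate plaques distinguish phages from inhibitory substances in the compost.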